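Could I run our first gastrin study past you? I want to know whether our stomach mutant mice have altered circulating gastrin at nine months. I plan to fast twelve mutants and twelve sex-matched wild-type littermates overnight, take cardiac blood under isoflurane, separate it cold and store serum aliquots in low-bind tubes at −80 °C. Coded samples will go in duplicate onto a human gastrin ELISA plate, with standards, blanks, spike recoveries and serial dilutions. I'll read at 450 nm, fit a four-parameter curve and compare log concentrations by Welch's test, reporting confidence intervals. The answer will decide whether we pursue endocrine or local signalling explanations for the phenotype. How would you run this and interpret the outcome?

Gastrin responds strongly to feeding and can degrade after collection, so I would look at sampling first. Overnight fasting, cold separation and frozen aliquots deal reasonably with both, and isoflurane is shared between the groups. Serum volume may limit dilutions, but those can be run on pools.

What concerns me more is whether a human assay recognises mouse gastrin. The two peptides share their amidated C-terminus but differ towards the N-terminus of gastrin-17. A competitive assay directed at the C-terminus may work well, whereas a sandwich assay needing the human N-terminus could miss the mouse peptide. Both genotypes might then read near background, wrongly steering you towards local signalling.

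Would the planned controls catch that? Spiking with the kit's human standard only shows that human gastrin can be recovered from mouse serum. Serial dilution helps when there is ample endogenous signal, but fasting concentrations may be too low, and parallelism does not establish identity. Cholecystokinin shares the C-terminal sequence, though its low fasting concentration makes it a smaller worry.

So what would make a negative result believable? Even recovering synthetic mouse peptide would not show that the kit tracks the circulating forms above whatever background serum contributes. Mice already known to have high gastrin test that directly, whatever the cause of any failure.

Before using study samples, I would run about four such sera, for example from mutants that cannot secrete acid, against four matched normal sera, diluting the high samples to check that a twofold difference is resolvable. Missing or strongly compressed separation means moving to a mouse-validated radioimmunoassay, even with perfect technical checks. Only after the controls pass would I interpret your ratio of geometric means. A clear shift would favour endocrine follow-up, and a tight interval around one would argue against altered fasting gastrin without proving a local mechanism.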